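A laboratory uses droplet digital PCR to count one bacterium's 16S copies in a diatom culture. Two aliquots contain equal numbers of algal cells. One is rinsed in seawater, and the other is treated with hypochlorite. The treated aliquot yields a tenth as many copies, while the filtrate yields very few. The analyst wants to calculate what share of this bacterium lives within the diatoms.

Rinsed cells carry N internal and E external copies. Assuming complete surface removal, treated cells retain kN, where k is the survival of internal DNA. The measured ratio is therefore kN ÷ (N + E).

This equals the internal share only if k is one, which is untested. A tenth could also be mere surface residue if removal was incomplete. Even a large E could represent an endosymbiont's extracellular stage.

Absolute counts thus cannot locate the bacterium. Report both counts and call it closely associated, with its location unresolved until confocal imaging with a specific probe.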